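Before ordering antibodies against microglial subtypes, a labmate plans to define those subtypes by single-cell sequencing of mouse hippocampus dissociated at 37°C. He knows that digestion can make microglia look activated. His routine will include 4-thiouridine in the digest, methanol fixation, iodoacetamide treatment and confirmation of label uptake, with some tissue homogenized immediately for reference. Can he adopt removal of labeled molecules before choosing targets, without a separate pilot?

Yes. In warm-dissociated mouse hippocampus, removing labeled molecules merges apparently activated microglia with the other microglia. The label marks RNA made during digestion, and leaving that RNA in could have him buying antibodies against a state created at the bench.

He should count T-to-C conversions with base quality of at least 20, discard every molecule carrying two or more, and rebuild the count matrix. He should then recluster with exactly the same settings, so that any merging reflects the removal alone. His routine uptake confirmation matters, because a cluster that survives a failed labeling tells him nothing.

The homogenate should stay in the design as the reference for any stress transcripts that remain. A digest on ice would be no substitute. Zebrafish larvae go on transcribing heat shock genes during cold dissociation, and mouse brain might as well.

He can skip the pilot, apply the filter in the main experiment, and choose his antibody targets from the reclustered data.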